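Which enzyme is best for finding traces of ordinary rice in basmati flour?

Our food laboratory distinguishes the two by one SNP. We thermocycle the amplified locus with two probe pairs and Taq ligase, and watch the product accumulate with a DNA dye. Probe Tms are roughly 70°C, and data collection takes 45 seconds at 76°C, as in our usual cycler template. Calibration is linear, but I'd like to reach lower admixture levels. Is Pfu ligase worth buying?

Probably not. I'd start with your data collection step, which costs nothing to change. Being six degrees above the probes' Tms doesn't switch the ligase off. It seems to go on sealing probes that briefly touch basmati template or each other, and later cycles multiply those mistakes until they obscure trace admixture. As little as ten needless seconds can push your limits up about threefold, and calibration will still look linear.

Drop collection to the shortest time your machine reads consistently, trying 30 and then 15 seconds. Also reorder one probe of each pair at a Tm of 65–67°C, leaving the other as it is.

The explanation is an inference and rice may behave differently, so check it yourself. Run your calibrants and about 25 authentic basmati samples at each duration. Fit Ct = a + b × log10(allele frequency). If the authentic samples average m cycles with standard deviation s, you can detect down to 10^((m − 3s − a)/b) and quantify down to 10^((m − 10s − a)/b). Save whichever program brings those lowest.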